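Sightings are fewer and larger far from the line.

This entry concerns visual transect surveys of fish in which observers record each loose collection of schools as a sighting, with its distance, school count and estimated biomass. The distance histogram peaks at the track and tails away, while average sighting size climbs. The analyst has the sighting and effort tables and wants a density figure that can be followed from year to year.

Splitting or merging sightings changes their number and size, but preserves the schools and biomass they contain. Those totals can therefore separate two causes of this symptom. Small distant patches may really be missed, or observers may divide nearby patches and combine remote ones. A detection function assumes the former and overestimates biomass under the latter, even with a size covariate and a good fit.

**Check.** Sum schools and biomass within equal-width distance bands and plot them, overall and for each year. Use individual school positions if recorded. Bootstrap transects to judge whether noise could conceal a downward trend.

**If totals are flat.** Regrouping is the likely cause. Use a strip transect over the flat range, with D = ΣB/(2wL), where ΣB is biomass in the strip, w its half-width and L the length searched. Take w from your own data and verify that smaller values give similar densities.

**If totals decline.** Reduce w, or fit a detection function, ideally to single schools with their biomass as a covariate.

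**Limits.** Lines must be placed independently of the fish. Including whole patches that cross the boundary inflates absolute density. Validation against true abundance is lacking, so present a relative index, standardized for observers and conditions.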